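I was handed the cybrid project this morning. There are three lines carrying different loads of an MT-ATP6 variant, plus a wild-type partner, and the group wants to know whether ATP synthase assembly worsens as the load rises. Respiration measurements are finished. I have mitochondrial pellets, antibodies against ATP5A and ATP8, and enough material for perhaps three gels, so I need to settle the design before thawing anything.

Most people would start with a blue-native gel, then repeat it with gentler detergent if free F1 appeared. But what would that tell me? Every lane would still contain Coomassie G-250, which can itself pull F1 off Fo. A persistent band could still be an artefact. If the variant enzyme is more sensitive to dye, I could even get a convincing trend from complexes that had assembled fully.

So my primary method will be high-resolution clear-native PAGE. I'll extract at one dodecyl maltoside-to-protein ratio, load with glycerol and Ponceau S, and put 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer for charge. Coomassie stays out entirely.

After a cold run on a 3–12% gel, with the front retained, I'll divide the ATP5A signal near 610 kDa by that of the whole lane and treat the answer as semi-quantitative. ATP8 should confirm that band, and wild type should have little F1 near 390 kDa.

The evidence for dye damage is only qualitative, and my samples might escape it. I'll spend the last gel rerunning one extract with Coomassie to see.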